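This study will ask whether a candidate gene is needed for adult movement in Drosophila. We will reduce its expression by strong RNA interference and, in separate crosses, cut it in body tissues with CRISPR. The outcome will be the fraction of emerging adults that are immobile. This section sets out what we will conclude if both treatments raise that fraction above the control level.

Agreement will not establish a requirement. For the fly gene pkm, both treatments leave adults stuck in food, while inherited null mutants are unaffected. Because it is unclear how widely this extends, we will score two independent, sequence-confirmed nulls beside the treatments and driver-only controls at one temperature. If nulls look normal, we will call the gene dispensable for movement under those conditions and test each reagent in the null background, treating persistent immobility as an artifact. We will claim a requirement only if nulls share the defect.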